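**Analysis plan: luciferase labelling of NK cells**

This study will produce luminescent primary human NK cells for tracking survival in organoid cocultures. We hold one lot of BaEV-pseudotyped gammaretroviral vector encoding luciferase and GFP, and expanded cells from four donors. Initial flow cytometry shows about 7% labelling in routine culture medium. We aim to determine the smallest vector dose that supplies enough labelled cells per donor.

Viscosity will be optimised before dose, because titrating only in routine medium, at about 0.8 centipoise (cP), could greatly overstate the vector required. With BaEV lentivirus, thickening to 3 cP increases NK transduction approximately five- to eightfold without measurable toxicity. Its application to gammaretroviral vectors remains tentative and will be checked here.

Each donor's cells will receive a fixed, subsaturating dose in routine medium or methylcellulose at 2, 3 and 6 cP. These values refer to the complete mixture at 37°C and bracket the expected peak. Cells will be washed after 24 hours. Commercial enhancers will be excluded because they underperform thickening and do not supplement it.

The primary outcome will be viable GFP-positive cells on day nine, when pseudotransduction has faded. We will divide each thickened count by its donor's control count and report individual ratios and their geometric mean. Secondary outcomes will be percentage positive, viability and target killing.

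Vector will then be titrated downward at the best viscosity. An absent gain will prompt checks of viscosity and of the envelope's receptors, whose presence seems necessary.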